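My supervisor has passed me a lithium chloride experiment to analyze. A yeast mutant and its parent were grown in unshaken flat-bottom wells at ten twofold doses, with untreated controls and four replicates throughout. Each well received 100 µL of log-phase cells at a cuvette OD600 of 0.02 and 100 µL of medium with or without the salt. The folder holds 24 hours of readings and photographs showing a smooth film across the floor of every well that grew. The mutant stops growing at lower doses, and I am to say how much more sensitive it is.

Can I take these ODs at face value? Static plates mislead when the founders are so sparse that they grow as islands, leaving the signal dependent on which islands the light crosses. Here the equal volumes put the starting OD600 at 0.01 in 200 µL, and the photographs show continuous lawns, even with lithium present. There are no islands to worry about, so I can go straight to the dose-response fit.

I will find the time at which the untreated parent leaves exponential growth and extract all readings from that time. After subtracting blanks, I will express each as a fraction of the same strain's untreated mean. For each strain I will fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 concentration and H is the slope. Using ODs keeps the strongly inhibited wells in the analysis, although they would yield no usable growth rate.

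My answer will be the parent's IC50 divided by the mutant's, with its uncertainty. I see no reason to rerun at another density.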